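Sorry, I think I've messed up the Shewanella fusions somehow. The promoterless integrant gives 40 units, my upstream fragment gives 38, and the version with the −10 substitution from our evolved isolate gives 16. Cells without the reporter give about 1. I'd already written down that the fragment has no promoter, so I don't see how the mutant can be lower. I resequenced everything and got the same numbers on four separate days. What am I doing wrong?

Probably nothing. Your fragment may well have a promoter, and the drop with the −10 substitution is good evidence for it.

The promoterless integrant gives 40 against 1 without the reporter, so transcription is probably entering from the chromosome or vector. Inserting your fragment could block or displace that while adding its own, coincidentally totalling 38. The 40 then isn't your fragment's baseline, so change that notebook entry to probably active.

The right baseline is the same fragment with its −10 inactivated. Since the evolved version may retain activity, change the conserved A at −11 to T, assuming a sigma-70 promoter. Assay that alongside the others and subtract it from wild type to get the promoter's contribution.

To test for readthrough, put a strong terminator upstream of the cloning site in all the constructs. If that's the source, I'd expect the promoterless value to collapse and wild type to stay above both mutants. If it's still ambiguous, use 5′ RACE to look for a start just downstream of that −10.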